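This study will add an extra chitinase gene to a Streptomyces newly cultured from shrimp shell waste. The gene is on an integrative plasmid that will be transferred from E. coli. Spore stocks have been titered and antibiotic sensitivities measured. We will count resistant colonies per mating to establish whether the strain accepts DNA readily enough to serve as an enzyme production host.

We will split every mating, from the outset, between casein starch and soy flour mannitol agars, both supplemented with 10 mM MgCl₂. Relying on the customary soy medium could return nothing from a usable host. Because evidence across isolates is sparse, counts will be compared separately for each agar and donor. Donors will be ET12567/pUZ8002 and the methylating S17-1, whose yield can be an order of magnitude higher. Final scoring will occur no earlier than day ten, and shiny colonies lacking spores will count if restreaking and junction PCR confirm them.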